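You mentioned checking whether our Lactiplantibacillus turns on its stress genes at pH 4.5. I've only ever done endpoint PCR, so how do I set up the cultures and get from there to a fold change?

I'd split an exponential culture between pH 4.5 and control medium, then compare them by RT-qPCR. This is PCR on cDNA, read every cycle, so more transcript gives an earlier threshold crossing (Cq).

- Grow three or four overnights from separate colonies in MRS, static at your usual 30 or 37°C. Dilute to OD600 0.05 and grow to about 0.5, before they acidify the medium much.
- Spin down two 5 ml portions of each. Resuspend one in warm MRS at pH 6.5 and the other at pH 4.5. Adjust with HCl to test pH alone, or lactic acid to mimic fermentation.
- After 30 minutes, harvest into two volumes of RNAprotect Bacteria, and check the leftover culture's pH.
- Extract RNA by bead beating, since the wall is tough, followed by a column kit and DNase. Reverse transcribe 500 ng per sample with random hexamers, including no-RT controls to reveal leftover DNA.
- Design primers for 80 to 150 bp products. Reasonable targets are groEL, dnaK and hsp1, with gyrB and rpoD as candidate references. Check for 90 to 110% efficiency on a dilution series.
- Run triplicate 10 µl SYBR reactions with 300 nM of each primer and 2 µl of tenfold diluted cDNA, plus water controls. After enzyme activation, use 40 cycles of 95°C for 15 seconds and 60°C for 60, then a melt curve, which should show one peak.

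For each sample, subtract the mean reference Cq from the target Cq to get ΔCq. Acid ΔCq minus control ΔCq is ΔΔCq, and fold change is 2^(−ΔΔCq). A ΔCq falling from 6 to 3 therefore means eightfold induction. Run a paired t-test on the ΔCq values, counting each culture as one replicate.

Check that your references shift by less than about half a cycle with acid. If the targets stay flat, try 10 and 60 minutes, because induction can be brief.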